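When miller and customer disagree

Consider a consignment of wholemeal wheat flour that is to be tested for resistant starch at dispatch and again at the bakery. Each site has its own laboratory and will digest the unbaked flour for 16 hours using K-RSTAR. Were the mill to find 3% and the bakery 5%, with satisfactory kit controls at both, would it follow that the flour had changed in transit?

It would not. Identical wholemeal can read twice as high merely because the pancreatic α-amylase comes from another lot. Kit controls and purified high-amylose bread wheat starch may scarcely respond, so satisfactory controls cannot establish that the laboratories agree on flour.

Compare their lot numbers first. If these differ, test the well-mixed flour and a kit control in triplicate with both lots, varying nothing else. Unless the lots agree, set the original figures aside and judge the consignment by assaying dispatch and arrival samples side by side with one recorded lot.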